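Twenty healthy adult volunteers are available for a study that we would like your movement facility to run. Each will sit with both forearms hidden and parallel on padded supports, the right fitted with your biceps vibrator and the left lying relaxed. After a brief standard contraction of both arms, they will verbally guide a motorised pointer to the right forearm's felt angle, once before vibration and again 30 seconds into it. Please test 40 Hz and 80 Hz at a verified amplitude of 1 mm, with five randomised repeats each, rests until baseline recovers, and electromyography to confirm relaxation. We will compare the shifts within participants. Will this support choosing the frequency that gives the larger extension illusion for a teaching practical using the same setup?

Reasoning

Vibrating the biceps drives its spindle afferents, which the brain reads as muscle lengthening and hence elbow extension. Is the reference for measuring that illusion stable? If the left arm were used for matching, its own spindle adaptation and any interaction between the arms could enter the result. Here it only lies relaxed, and participants steer an external pointer by voice. Any influence of the resting arm is present at both frequencies and will be present in the practical too.

What happens to the right arm's signal while it waits? Spindle sensitivity depends on recent contraction and movement, and the felt position of a hidden limb drifts. The standard contraction gives trials a common starting state, and each has a fresh baseline. Ordinary drift over 30 seconds should be similar in both conditions and largely cancel in their difference. Adaptation to vibration might be greater at 80 Hz, but that is part of how much illusion the frequency actually delivers at the chosen time.

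Could the muscle start contracting? A tonic vibration reflex can build over seconds, altering spindle input and possibly flexing the elbow. Since it could differ between frequencies, it would matter if unnoticed, but electromyography checks for precisely this. Verifying the 1 mm amplitude likewise removes the worry that the vibrator travels less when driven faster.

Then there is carryover, because vibration can leave a reversed illusion and temporarily depressed spindle responses. Resting until baseline recovers addresses the aftereffect, and randomisation keeps any remainder from consistently favouring one frequency. Averaging five repeats cuts independent trial noise by a little over half, and twenty paired comparisons give about 80% power for a difference of two thirds of a standard deviation of the paired differences. A much subtler advantage would hardly matter in a classroom.

I am confident that this design can support choosing the frequency for a practical using the same setup, and I would run it as you describe.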